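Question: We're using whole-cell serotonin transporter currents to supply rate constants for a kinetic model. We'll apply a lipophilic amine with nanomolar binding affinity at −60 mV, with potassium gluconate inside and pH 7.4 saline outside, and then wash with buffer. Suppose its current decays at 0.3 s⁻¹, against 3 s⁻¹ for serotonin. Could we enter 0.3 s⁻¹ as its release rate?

Best answer: You would be assigning a whole cell's relaxation to one molecular step, using a ligand that can travel through the bilayer unaided. Such ligands build up a depot, and while it drains, the target is engaged over and over. Many brief visits then look like one long stay.

In your experiment the depot is amine that entered as neutral base. As it leaks out it drives fresh transport cycles, so your constant could be far too small, and the model would acquire a long-lived bound state that isn't there. Nanomolar affinity is no corroboration, because equilibrium binding doesn't give the release rate during forward cycling. The artifact hasn't appeared consistently across labs, so find out whether you have it.

Collect the data at external pH 5.5 from the beginning, with the pipette at pH 7.2. Back-diffusion can slow the decay even there, so end a 5-second pulse, at five to ten times Km, by switching within 100 ms into 100 µM cocaine at pH 5.5. Handle serotonin the same way. Slowness that persists supports slow release or a slow conformational step. But your tenfold difference may disappear altogether. If both decay at about 3 s⁻¹, you are timing the potassium-dependent return step, and should enter that value only as a lower bound on release.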